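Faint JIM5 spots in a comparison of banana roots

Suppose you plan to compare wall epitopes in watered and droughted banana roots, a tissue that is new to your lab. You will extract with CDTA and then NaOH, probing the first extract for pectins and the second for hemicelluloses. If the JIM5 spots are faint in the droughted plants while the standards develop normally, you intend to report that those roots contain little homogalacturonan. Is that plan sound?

An extract's signal reflects only what the solvent released and the antibody can still recognize. Both depend on the material, so the plan does not yet support that conclusion.

In spikemoss, homogalacturonan, galactan and arabinan signals can come mainly from NaOH, and the last two also peak there in Brachypodium. Your roots may or may not behave this way. Nor can you predict how JIM5 will respond to alkali. Its binding disappears from NaOH-treated banana embryo sections but persists in fruit KOH extracts, where LM19 gives the stronger signal. Roots need their own pilot.

1. Prepare alcohol-insoluble residue from both watering treatments. As a starting recipe, extract 10 mg with 50 mM CDTA at pH 7.5, then with 4 M NaOH containing 0.1% v/v NaBH4. Save the pellet and some unextracted material.
2. Probe both extracts with all your pectin and hemicellulose antibodies. This is the most important change, because it reveals signal in the fraction you would have skipped. Hemicelluloses belong in the check because ripe banana fruit gives more mannan signal in CDTA.
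3. Try LM19, which recognizes unesterified homogalacturonan, alongside JIM5 on the alkali extract. Use LM19 there if it alone binds. Do not infer native methyl-esterification from this extract, since alkali removes the esters.
4. Compare signals per equal starting mass at dilutions that do not saturate.
5. Check any surprising signal by pretreating replicate arrays with rising doses of a polymer-specific enzyme. A genuine signal should fade relative to buffer controls.
6. Before describing pectin as scarce, measure galacturonic acid in the unextracted material, both extracts and the pellet. Pectin can resist both solvents, as it does in spikemoss.

Continue with both extracts unless an antibody's signal in one is consistently negligible in both sets of roots under your protocol. Report low homogalacturonan only if the sugar measurements agree.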